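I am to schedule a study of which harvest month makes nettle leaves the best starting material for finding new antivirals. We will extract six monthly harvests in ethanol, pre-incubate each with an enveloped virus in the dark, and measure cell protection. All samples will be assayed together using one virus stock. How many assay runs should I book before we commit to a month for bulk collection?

Drift in the assay over the season isn't a worry, since everything is tested side by side. But I would be using the total activity of a mixture to stand for its unknown part. If a familiar, highly active minor ingredient varies too, it can set the trend, and replication will only make that trend more convincing.

In these leaves the candidate is pheophorbide A. It comes from chlorophyll, so its level may well change with harvest. I could send everyone out collecting in the month that is merely richest in degraded pigment.

A trace of it can account for all the protection, dark incubation notwithstanding. Other labs don't consistently see this, so the schedule needs room to find out whether we do. I'll book three independent runs, each including pure pheophorbide A at up to twenty concentrations, crowded around the steep region. I'll also book HPLC at 650 nm, with an authentic standard, for every harvest. Each sample's pigment concentration then gives a predicted protection to subtract from the measured value, with further dilutions wherever the prediction nears 100%. Bulk collection goes to the strongly protective, non-toxic harvest with the largest significant remainder.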